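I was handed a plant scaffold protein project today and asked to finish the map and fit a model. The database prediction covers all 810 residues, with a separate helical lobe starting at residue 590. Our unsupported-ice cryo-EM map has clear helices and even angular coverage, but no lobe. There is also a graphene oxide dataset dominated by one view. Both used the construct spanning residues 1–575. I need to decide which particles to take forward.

Could complete molecules be hiding among the rejects? I would suspect that if a region appeared on graphene oxide but vanished in unsupported ice. Then I would strip out the dominant partial classes and rerun 2D classification with more classes before considering tilt. But our construct stops at 575, before the lobe begins, so no particle can contain it. The map shows what we purified, and its coverage gives me no reason to tilt. I will refine the unsupported particles normally, check directional resolution and fit the model trimmed to our construct.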